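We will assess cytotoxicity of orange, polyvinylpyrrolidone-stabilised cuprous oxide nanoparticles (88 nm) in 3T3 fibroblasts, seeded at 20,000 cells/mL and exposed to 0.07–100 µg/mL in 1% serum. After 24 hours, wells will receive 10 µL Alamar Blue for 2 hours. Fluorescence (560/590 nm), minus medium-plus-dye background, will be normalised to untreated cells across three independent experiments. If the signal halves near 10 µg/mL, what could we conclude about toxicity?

I first wonder whether the particles could fake the signal, since the background wells contain none. They are coloured and scatter light, but 10 µg/mL over a few millimetres of liquid should give an absorbance of roughly a few hundredths to a tenth. Halving fluorescence needs about 0.3 across excitation and emission combined. That is credible at 100 µg/mL, but unlikely at the midpoint.

Next I consider their chemistry. Copper(I) could reduce resazurin, but making fluorescent resorufin would hide toxicity. A false decrease would require quenching, adsorption or further reduction to the colourless product. The dose contains about 140 µM copper, and after 24 hours in aerated medium much of it should be oxidised and bound to amino acids and protein. I wouldn't expect that to remove half the fluorescence, and the small, polymer-coated particle surface is a poor sink for dye. Polyvinylpyrrolidone itself should be harmless at these levels.

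That brings me to the medium, which does more than hold the particles. Its amino acids promote dissolution, while 1% serum supplies little albumin to buffer the released copper. Cells may therefore be more sensitive than in 10% serum. Untreated cells share the low serum, so this is real toxicity under these conditions, and copper at this level is quite sufficient to injure sparse fibroblasts.

I would conclude that the preparation is cytotoxic to 3T3 cells, halving their metabolic activity near 10 µg/mL after 24 hours in 1% serum. That could combine cell death, slower growth and depressed metabolism, and it doesn't distinguish particles from released ions. Cell-free particle wells with resazurin and resorufin would refine the highest doses, and a matched copper salt would address mechanism, but I expect the midpoint to stand.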